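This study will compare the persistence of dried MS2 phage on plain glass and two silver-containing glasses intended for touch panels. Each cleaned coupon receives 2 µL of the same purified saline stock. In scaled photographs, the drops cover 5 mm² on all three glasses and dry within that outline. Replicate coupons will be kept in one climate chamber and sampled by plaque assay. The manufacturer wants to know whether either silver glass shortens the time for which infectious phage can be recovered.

A quick ranking can credit a material with inactivating virus when it has merely spread the drop more thinly. That mistake arises when footprints differ, because deposits with fewer infectious units per wetted area become undetectable sooner. Here, one stock and one volume cover 5 mm² on every glass. Starting densities are therefore equal, and we will compare the identical drops directly, without adjusting concentrations or confining the liquid.

1. We will report the common starting density, calculated as stock concentration per microliter × 2 µL / 5 mm². The stock must start every glass several logs above detection.
2. Coupons will be assigned randomly to chamber positions and sampling times. Temperature and humidity will remain fixed, and the experiment will be repeated in independent runs.
3. We will elute replicate coupons at deposition and at widening intervals until titers fall below detection. Every glass will have the same elution and plating volumes. A neutralization control will confirm that silver carried into the eluate does not keep acting during the assay.
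4. For each glass, we will fit log titer against log time, allowing curvature. Time zero will document initial recovery but will be excluded from the fit. Samples without plaques will be treated as below the detection limit.
5. Survival time will be the point at which each fitted curve crosses the common detection limit. We will report these times and the ratio of each silver glass to plain glass, all with confidence intervals.
6. A ratio whose interval lies wholly below one will be read as evidence that the silver glass shortens survival. Ion release would be a plausible explanation, although this design does not establish the mechanism.

The conclusions will apply to purified phage dried from saline at this loading and climate. Performance under fingerprints or on continuously wet panels would need separate testing.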